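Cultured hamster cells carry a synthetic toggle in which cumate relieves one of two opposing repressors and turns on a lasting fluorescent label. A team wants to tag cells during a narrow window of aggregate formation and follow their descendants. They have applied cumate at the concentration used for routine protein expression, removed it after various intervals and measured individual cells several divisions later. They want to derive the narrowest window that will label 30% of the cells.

Begin with what happens during exposure. Inducer disables one repressor, allowing its opponent to accumulate. A cell remembers the pulse if that opponent passes a commitment level H. In a simple illustrative model, its amount x follows

dx/dt = a(c) − kx,

where a(c) is production at concentration c and k is the rate of loss. Starting near zero, x reaches H at

T(c) = −ln[1 − kH/a(c)]/k,

provided a(c) exceeds kH.

Continuous induction succeeds even when a(c) barely exceeds kH, but T is then very long. Raising c can shorten it severalfold, until production saturates. Thus the team's time course measures T at one dose and cannot identify its lowest value. Because cells differ, the observable is a fraction F(c, t), and the target is the smallest t giving F ≥ 0.30 at any tolerated c. The procedure follows from this.

1. Sample both variables. Combine 1, 2.5, 5 and 10 times the routine dose with 15, 30 and 60 minutes and a duration known to succeed. Add intermediate times for these slowly dividing cells.
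2. Reject doses that impair growth.
3. Wash twice and culture without cumate for several doublings. Treat a line lacking the feedback repressor alike. It must lose its signal, or carryover could be posing as memory.
4. Calculate F using a threshold from untreated cells, because pulsed cells may be relatively dim.
5. At each dose, find the first duration reaching 0.30. Extend the doses until improvement stops or toxicity appears, then refine the times near the crossing.
6. Verify that the label lasts in aggregates for the whole tracking period.
7. Report window, concentration, labelled fraction and time since removal together.

The mechanism is plausible but unconfirmed, and experience with large gains is limited to bacteria. Use the measured grid, rather than the equation, to choose the window.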